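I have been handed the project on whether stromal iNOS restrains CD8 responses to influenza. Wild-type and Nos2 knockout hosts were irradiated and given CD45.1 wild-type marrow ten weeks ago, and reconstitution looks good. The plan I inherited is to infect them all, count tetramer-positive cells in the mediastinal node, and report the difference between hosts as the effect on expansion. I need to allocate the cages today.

I cannot infect them all. Tetramer counts depend on how many precursors the node collects, and irradiated iNOS-deficient hosts can fail to trap lymphocytes even though intact knockouts swell normally. That could make a suppressive gene look necessary for expansion. The evidence is thin, so I will check in our own mice.

I need infected and uninfected animals of both chimera types and both unirradiated genotypes. After piloting a harvest time that precedes effector exit, I will count total, bystander and specific cells from the same node in each mouse.

My first calculation will be infected divided by uninfected geometric mean cellularity within each group, repeated for bystanders alone. I will compare swelling through the group-by-infection interaction on log counts, with confidence intervals.

If swelling is comparable, I can read the tetramer counts. A rise in knockout hosts matching that in intact knockouts would support suppression by radioresistant cells, which include some leukocytes. If their ratio sits near one while controls swell, I will report the stromal role as unresolved and propose conditional deletion without irradiation.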